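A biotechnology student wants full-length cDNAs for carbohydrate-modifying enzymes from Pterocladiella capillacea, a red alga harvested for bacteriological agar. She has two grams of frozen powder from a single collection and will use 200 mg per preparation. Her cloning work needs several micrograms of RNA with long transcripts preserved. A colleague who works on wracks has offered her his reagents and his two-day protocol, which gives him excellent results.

**Question 1. Should she adopt her colleague's procedure, which uses CTAB and lithium chloride?**

She should start with guanidine lysis and a silica column instead. Wracks are browns, whose phenolics and alginate favour CTAB. For agar producers, the column route typically multiplies recovery by around four or more and tends to preserve RNA better. Rapid RNase inactivation and fewer handling losses are the likely reasons.

**Question 2. What should she do at the bench?**

She can use a standard guanidine-based plant RNA kit, with no need for a special polysaccharide version. She vortexes the powder in lysis buffer before it thaws, centrifuges it, adds ethanol to the supernatant and loads the column. Washing, a drying spin, elution in water and DNase treatment complete the preparation.

**Question 3. How will she know that it suits her alga?**

Only a few agar producers have been examined, so she should run three replicates from her powder. She needs sufficient RNA and a 28S/18S ratio of at least 1.0, since a large yield can still be degraded. The advice does not extend to every red: for carrageenan producers such as Chondrus, both chemistries need comparing.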